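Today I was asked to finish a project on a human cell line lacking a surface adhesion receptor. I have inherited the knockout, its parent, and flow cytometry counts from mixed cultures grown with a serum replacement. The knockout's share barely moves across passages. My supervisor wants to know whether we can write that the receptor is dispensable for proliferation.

These counts cover only one supplement. Serum supplies proteins and lipids that the replacement lacks, and it could change how much this receptor matters. I don't know that it will, so I need to check.

I'll adapt both lines separately to serum and to the replacement in the same base medium, then run replicate 1:1 mixtures in both at once. With p as the knockout fraction, each cost is minus the slope of ln[p/(1−p)] against days. I'll test the time-by-medium interaction, and any claim of dispensability will name the media tested.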